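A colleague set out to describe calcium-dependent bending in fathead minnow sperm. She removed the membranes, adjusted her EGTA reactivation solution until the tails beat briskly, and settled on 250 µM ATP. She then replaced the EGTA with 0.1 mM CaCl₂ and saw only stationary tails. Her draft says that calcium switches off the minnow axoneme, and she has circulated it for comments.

Still tails beside a moving control can arise when ATP is chosen for speed without calcium. In zebrafish, increasing ATP quickens beating but leaves fewer sperm active, sometimes none at pCa 4 with 150–200 µM. Minnows may differ, so she should check before claiming arrest.

I recommend testing 50, 100, 150 and 200 µM ATP with and without calcium, always adding 50 µM ADP for more consistent frequencies. She should count beating cells, then repeat both conditions at the level where steady beating in calcium is most common, accepting a slower rhythm.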